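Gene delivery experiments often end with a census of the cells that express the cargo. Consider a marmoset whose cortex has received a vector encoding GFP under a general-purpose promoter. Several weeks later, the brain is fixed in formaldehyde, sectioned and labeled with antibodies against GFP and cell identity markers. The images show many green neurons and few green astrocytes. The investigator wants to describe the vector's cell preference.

Such images arise when antibodies bind the GFP epitopes that remain accessible after fixation. Aldehydes probably conceal some of these sites. A neuron may stay bright despite the loss, while a dimmer astrocyte with fine processes disappears. Direct counting can thus suggest a neuronal preference that the vector does not have, and neither negative controls nor penetration checks will expose the error.

The test is to compare neighboring sections with and without heat retrieval. One series is held in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes, then cooled and rinsed before blocking. Both series are immunostained and imaged alike, with identically treated GFP-free tissue defining background. For each cell type, the number of GFP-labeled, marker-positive cells is divided by the total bearing that marker. SOX9 or S100β is suitable for cortical astrocytes.

A higher fraction after heating, with clean controls and preserved morphology and markers, justifies retrieval throughout. The evidence is narrow and comes from mouse tissue, so other species need this comparison before any preference is assigned.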